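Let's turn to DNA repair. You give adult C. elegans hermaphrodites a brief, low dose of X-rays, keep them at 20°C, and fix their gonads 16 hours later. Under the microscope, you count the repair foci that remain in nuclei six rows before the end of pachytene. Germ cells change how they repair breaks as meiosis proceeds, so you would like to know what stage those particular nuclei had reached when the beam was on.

Many of you will add sixteen to six and answer row 22, just before mid-pachytene. You have assumed a conveyor running steadily at a row an hour. But this conveyor slows. It manages about 1.2 rows an hour out of the transition zone, 0.79 from twenty rows before pachytene ends, and only 0.57 through the final twelve.

So rewind it in pieces. From row 6 to row 12, six divided by 0.57 spends ten and a half hours. You have five and a half left. Multiply by 0.79 and you get about four more rows. Your nuclei were near row 16, squarely in mid-pachytene. The shortcut would have credited their repair behavior to the wrong stage.

Now, the evidence behind those speeds is modest, and DNA damage can itself alter progression. How would you check? Take worms expressing Dendra2 on histone H2B, turn a narrow band red with violet light, irradiate them, and look again ten hours later. Rows moved divided by hours elapsed is your speed. Do that for each region your nuclei cross.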